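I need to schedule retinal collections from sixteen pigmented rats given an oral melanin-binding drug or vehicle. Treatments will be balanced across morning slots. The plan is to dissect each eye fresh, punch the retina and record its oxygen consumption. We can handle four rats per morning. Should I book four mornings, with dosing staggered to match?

Daily rhythms would be most people's first worry, but the balanced slots cover that.

What catches my eye is a timetable built around keeping tissue untreated. That can be needless, since a durable molecule may remain measurable after its cells are killed. For drug concentrations, pigmented rat eyes can take 90 minutes in 10% formalin, giving cleaner retina with apparently little loss. If that applied, I'd schedule around fixation.

But it requires a signal that can outlast life, and mine is respiration. That needs working enzymes and intact mitochondria, so fixation would abolish it however much drug remained. Fresh dissection is right. I'll book four mornings, with two treated and two vehicle rats each, and keep the interval from dose to recording constant.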